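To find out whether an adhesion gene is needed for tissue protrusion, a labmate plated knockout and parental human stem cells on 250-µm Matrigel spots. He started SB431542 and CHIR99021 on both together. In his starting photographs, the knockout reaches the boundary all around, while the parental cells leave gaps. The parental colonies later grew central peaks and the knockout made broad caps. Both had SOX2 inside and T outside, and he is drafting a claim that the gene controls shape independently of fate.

The claim is premature, because only the knockout was confluent at induction. Full islands mostly form domes even without a mutation, and those domes usually retain a SOX2 center and T edge. Starting density alone could therefore explain his whole phenotype. Treating both lines on the same day did not put them in the same state.

He should lower the knockout's seeding density until both lines cover at least about half of each spot while leaving some matrix bare. Just before treatment, he should divide cell-covered area by spot area and confirm that the lines match. Both then receive 10 µM SB431542 and 3 µM CHIR99021, renewed daily for three days. Confocal side views will show which colonies have a localized protrusion on a flat base.

Since the best coverage is not well established across lines, he should include roughly 50%, 70%, 90% and full coverage for each genotype. If the knockout protrudes when induced earlier, the gene is not required for protrusion. If it fails at matched coverages where the parent succeeds, a role for the gene becomes credible.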